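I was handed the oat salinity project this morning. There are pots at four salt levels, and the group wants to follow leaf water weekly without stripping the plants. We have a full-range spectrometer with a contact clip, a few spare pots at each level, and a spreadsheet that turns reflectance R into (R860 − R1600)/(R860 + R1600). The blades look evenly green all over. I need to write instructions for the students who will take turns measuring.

Unless I specify a side, the students will use both, and matching colour tells me little about the infrared. In durum flag leaves, the underside reflects more at 860 nm and less at 1600 nm, so this formula calls it wetter, although the strong water bands favour the top. The likely cause is structure or composition. I cannot assume that oats follow the same directions, so I need to check.

I will scan both sides of the same leaves at every salt level and plot underside minus top across the spectrum. Then I will test the index for side, salt and their interaction, with leaf nested within pot. Each leaf has one bulk water content, so any consistent side difference is bias. An interaction would rule out subtracting a constant.

I will also fit the PROSPECT model for equivalent water thickness and give it the same test. The spare plants can supply (fresh mass − dry mass)/area as a reference. If fitted thickness tracks that and ignores side, we will report it. Meanwhile, my instructions will specify the upper surface.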